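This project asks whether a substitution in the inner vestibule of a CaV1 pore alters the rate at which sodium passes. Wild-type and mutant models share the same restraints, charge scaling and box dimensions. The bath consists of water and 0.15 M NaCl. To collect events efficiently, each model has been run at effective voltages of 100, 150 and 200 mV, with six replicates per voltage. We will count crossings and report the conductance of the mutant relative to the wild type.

We will use all three voltages in a standard current–voltage analysis. Strong driving is a concern when calcium and sodium compete, because selectivity then depends on a calcium block that can fail in simulations near 200 mV. Our bath contains no calcium, so there is no such block to lose and no mixed-ion ratio to distort.

After discarding equilibration, we will count net complete sodium crossings, N, over the analyzed time, t, in each replicate. Current will be Ne/t, using the unscaled elementary charge e. We will plot current against effective voltage, defined as scaling factor times input field times box height.

If the plots are linear, each conductance will be the slope of a line fitted through the origin. If either bends, we will compare the models voltage by voltage, using Ne/(tV). We will divide mutant conductance by wild-type conductance and obtain a 95% interval by resampling replicates within each model and voltage.

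The result will be reported as relative sodium conductance in 0.15 M NaCl over the simulated range.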